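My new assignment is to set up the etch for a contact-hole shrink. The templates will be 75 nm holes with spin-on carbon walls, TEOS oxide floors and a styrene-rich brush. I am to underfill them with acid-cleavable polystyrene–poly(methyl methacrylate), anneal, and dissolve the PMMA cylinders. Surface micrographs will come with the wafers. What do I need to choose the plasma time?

I need depth information. This exact stack keeps a polymer plug, tens of nanometers thick, under openings that look finished from above. I'll get transmission electron cross-sections of several holes, plus a brush-only template to rule out poor rinsing. Plug thickness divided by in-hole rate, with overetch added, gives my directional oxygen time, provided enough mask remains.

The likely culprit is walls and floor preferring different blocks. If a wetting test shows the floor favors PMMA, I'll try a neutral floor and section again. Meanwhile, I'll etch for the measured plug.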